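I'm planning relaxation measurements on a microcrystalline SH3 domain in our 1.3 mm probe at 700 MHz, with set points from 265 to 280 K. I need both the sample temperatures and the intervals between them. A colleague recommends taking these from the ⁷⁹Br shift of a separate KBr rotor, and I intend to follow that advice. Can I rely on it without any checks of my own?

KBr temperatures are inferred from either its shift or its T1. In setups like yours, these can disagree by about 10 K, and T1's span can be half again as large while matching the set points. Results differ between labs, so test your probe. Measure both at three equilibrated set points, anchoring the shift independently of T1, and compare absolute temperatures and spans separately. If both agree, keep the shift. Otherwise, run neat methanol under identical conditions, provisionally adopt the span it supports, and report the disagreement. If no two methods agree, report the range.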